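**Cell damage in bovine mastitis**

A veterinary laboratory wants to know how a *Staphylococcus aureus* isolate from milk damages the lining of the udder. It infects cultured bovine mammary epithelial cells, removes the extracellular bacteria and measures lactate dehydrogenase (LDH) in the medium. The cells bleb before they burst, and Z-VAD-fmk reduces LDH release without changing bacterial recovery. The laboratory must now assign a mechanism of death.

The tempting answer is caspase-dependent apoptosis, but Z-VAD-fmk has targets in both organisms. It inhibits staphopain A, a secreted staphylococcal protease that promotes epithelial death with the same blebbing. Bacteria invade and begin replicating normally without this enzyme, so unchanged recovery offers no reassurance.

Begin by confirming that the isolate secretes staphopain A. Assay the purified enzyme with a fluorogenic substrate over drug concentrations spanning the working dose, alongside vehicle, no-enzyme and E-64 controls.

Next, run treated and vehicle infections with the parent strain, a staphopain A mutant and its complemented derivative. For each, protection equals 1 − (treated LDH / vehicle LDH), with matched uninfected readings subtracted first. Allow time for the mutant to lyse cells. Continued protection points to another target, whereas its loss fits inhibition of either staphopain or downstream caspases. Caspase knockouts, supported by imaging of activation relative to rupture, separate these possibilities.

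Direct inhibition is known from purified enzyme. How much it matters inside mammary cells is uncertain, so the mechanism should remain unassigned until these controls are complete.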